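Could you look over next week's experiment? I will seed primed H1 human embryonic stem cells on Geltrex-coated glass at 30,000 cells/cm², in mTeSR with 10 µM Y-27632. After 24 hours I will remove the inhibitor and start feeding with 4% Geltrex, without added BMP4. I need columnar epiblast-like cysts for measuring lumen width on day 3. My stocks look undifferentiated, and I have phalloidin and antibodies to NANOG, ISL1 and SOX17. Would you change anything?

Your schedule suits your aim. Waiting a day to add matrix causes trouble when someone wants germ cell-like cells from these cultures. They need the overlay about 2 hours after seeding, with ROCK inhibitor still present. You want epiblast-like cysts, for which a later overlay is appropriate, so go ahead.

Coat the glass with 1% Geltrex for an hour or more at 37°C, and seed as you describe. At 24 hours, mix Geltrex into cold mTeSR to 4%, leave out Y-27632, and exchange the medium gently. Feed with the same mixture each day until you fix on day 3.

Use phalloidin and a nuclear stain to outline the cells and cavities. These conditions can also produce squamous amniotic tissue, so establish the identity of each cyst before measuring it. Select those with columnar, NANOG-positive, ISL1-negative walls, and score flattened ISL1-positive structures separately. Collect a z-stack through each selected cyst and measure the lumen at its widest plane, using the same rule in every well.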